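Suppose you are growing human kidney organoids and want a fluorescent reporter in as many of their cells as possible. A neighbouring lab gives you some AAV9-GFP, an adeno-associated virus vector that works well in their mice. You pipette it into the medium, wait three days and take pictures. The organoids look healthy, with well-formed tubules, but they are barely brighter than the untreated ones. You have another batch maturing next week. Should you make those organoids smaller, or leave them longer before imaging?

A quick verdict that the tissue is too thick, or expression too slow, would skip the factor likely to matter most, which is the capsid. AAV9 earned its name in animals and often disappoints in a dish. For human kidney cultures, start with AAV6. Expect it to label most cells in a renal epithelial monolayer and to light up much of an organoid, where AAV2 gives weak labelling and AAV9 hardly any. Notice that a monolayer has no interior to reach, so penetration cannot be the whole story. Receptor use might explain the gap, but that is untested.

Here is what you do next week. Set AAV6 beside AAV2, and AAV9 if you like, all carrying the same reporter cassette. Include monolayers, and leave some wells without vector. Count a spare well and some dissociated sibling organoids. Multiply the cell number by 100,000 vector genomes per cell, then divide by the titre in genomes per mL. That gives the millilitres to add to the medium. Keep each mature organoid whole and floating in its own well of a low-adhesion 96-well plate.

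At 72 hours, take images, dissociate, and measure the positive percentage of live single cells by flow cytometry, setting the gate on your untreated sample. Save some organoids for sections or confocal stacks, because a glowing surface can conceal a dark centre. Stain with LTL for proximal tubules and PODXL for podocytes. These checks matter because the organoid evidence is thin and rests on imaging.

Finally, repeat with your real cargo, and settle on the lowest dose that covers enough cells without lowering viability or raising injury markers. Complex cargo, such as an editor split between two vectors, will achieve far less than GFP suggests, so follow its function for several weeks. And if you move to another tissue or into animals, compare capsids afresh.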